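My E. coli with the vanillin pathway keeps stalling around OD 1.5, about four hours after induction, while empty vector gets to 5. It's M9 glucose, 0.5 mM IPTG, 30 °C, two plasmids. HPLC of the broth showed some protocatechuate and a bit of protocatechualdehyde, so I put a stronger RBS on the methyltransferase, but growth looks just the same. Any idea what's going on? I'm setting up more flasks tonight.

My best bet is protocatechualdehyde toxicity, with methylation limited by SAM supply or insoluble enzyme, which a stronger RBS wouldn't fix. Expression burden comes next, then aromatic starvation from diverting dehydroshikimate. Tonight, run these beside your current condition and an uninduced control:

1. Spike empty vector with protocatechualdehyde at your measured concentration and five times that. A stall supports toxicity, so reduce carboxylic acid reductase expression.
2. Add 1 g/L methionine. More vanillin suggests SAM limitation.
3. Induce with 0.05 mM IPTG near OD 1, easing both burden and flux.
4. Add phenylalanine, tyrosine, tryptophan and shikimate at 50 mg/L each. Rescue indicates starvation.

Check pH at the stall, since M9 acidifies easily, and save pellets to check methyltransferase solubility. If nothing helps, an inactive reductase control separates aldehyde toxicity from burden.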